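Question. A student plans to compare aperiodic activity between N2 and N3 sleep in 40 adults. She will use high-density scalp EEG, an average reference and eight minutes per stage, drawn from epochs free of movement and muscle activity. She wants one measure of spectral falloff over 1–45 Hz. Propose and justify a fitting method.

Model answer. Muscle activity could flatten the spectra, but her epoch selection deals with that.

The standard log-log line presupposes that there is no bend, and a false constraint biases the parameters left free. In NMR binding studies, wrongly equating two signal decay rates distorts the estimated bound fraction. Similarly, in intracranial sleep recordings, a shifting bend, or knee, changes the slope while the underlying exponent stays nearly level.

That bias needs a bend that the line fails to describe. These are scalp recordings of N2 and N3, for which the available evidence favours the line over a knee model.

She should compute Welch spectra with 15-second windows, fit log10 P = b − χ·log10 f plus oscillatory peaks, and compare χ between stages within participants.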